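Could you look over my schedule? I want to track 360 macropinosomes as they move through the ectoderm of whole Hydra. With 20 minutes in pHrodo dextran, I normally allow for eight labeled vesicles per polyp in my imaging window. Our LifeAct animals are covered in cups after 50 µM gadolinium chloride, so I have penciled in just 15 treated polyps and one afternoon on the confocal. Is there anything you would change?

Schedule 45 treated polyps, which is your 360 vesicles divided by the untreated yield of eight, and give any control group the same number.

Your 15 polyps assume that extra cups will triple the vesicle yield. Gadolinium does enrich cups in whole Hydra, but a 20-minute dextran pulse reveals no detectable gain in filled macropinosomes. LifeAct marks an intermediate, and a cup that stalls or collapses is visible without ever giving you something to track. Expect about 120 vesicles from the schedule as written.

Count the vesicles retained after washing in your first treated batch, using your usual window. If cups are plentiful and vesicles are not, you can film actin and dextran together, with many frames across a cup's roughly two-minute life, and score the fraction that leave a filled vesicle. A pH-insensitive dextran will test whether poor acidification is hiding vesicles. The cause is still unsettled.

Uptake data are limited, so a small benefit remains possible. Shorten the schedule only after a side-by-side dextran pilot shows one across at least three independent preparations.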